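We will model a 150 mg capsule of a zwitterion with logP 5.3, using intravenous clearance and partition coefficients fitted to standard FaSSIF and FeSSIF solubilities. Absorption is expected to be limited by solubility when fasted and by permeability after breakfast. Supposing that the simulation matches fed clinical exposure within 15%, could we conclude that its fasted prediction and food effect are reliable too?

The proposed test checks an input under conditions where the output hardly depends on it. When another step sets the rate, good and bad values give much the same answer. Any error acquired by measuring that input in a simplified substitute survives, and appears once the input becomes limiting.

Here permeability controls the fed curve, so agreement says little about coefficients obtained without the intestine's fatty acids. The fasted curve depends on them directly. For a lipophilic zwitterion, fasted solubility can be roughly twice as high without oleic acid as with it. You could thus match the fed data, overpredict fasted exposure and report too small a food effect. Fed solubility can change too, falling near pH 5 and rising at pH 6–7 with added lipids, while barely disturbing the simulation. The evidence is narrow, so the direction needs measuring for your molecule.

Please add matched media containing oleic acid and cholesterol: 0.53 and 0.027 mg/mL in FaSSIF, and 6.5 and 0.72 mg/mL in FeSSIF. Fit neutral and ionized coefficients to each pair separately, starting from fasted pH 6.5 and fed pH 5, and use fed measurements at pH 6.5 and 7 to expose misfit. Judge the two sets against fasted clinical exposure. If that is unavailable, report both food-effect predictions.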